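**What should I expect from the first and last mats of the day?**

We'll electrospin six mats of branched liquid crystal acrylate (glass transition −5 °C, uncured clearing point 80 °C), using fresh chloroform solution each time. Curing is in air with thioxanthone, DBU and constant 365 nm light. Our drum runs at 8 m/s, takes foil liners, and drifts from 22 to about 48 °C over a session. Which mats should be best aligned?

**Best answer**

Your drift changes two rates at once. A material that stays soft until it reacts will relax faster when warm, but will often also set sooner, and counting only the first effect can mislead you.

Here the mesogens relax until the acrylate network gels. You might naturally keep the early, cool mats and distrust the rest, and so throw away your best material.

I'd bet on the late ones. In this chemistry, collecting near 50 °C can improve alignment and fiber definition together, probably because faster crosslinking wins out. The size of the gain is unknown. Preheat the drum surface to about 50 °C with an infrared lamp and hold it there, keeping the chamber near 26 °C. Make one cool-drum mat for comparison, wash both in dichloromethane, and inspect them by polarized and electron microscopy.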